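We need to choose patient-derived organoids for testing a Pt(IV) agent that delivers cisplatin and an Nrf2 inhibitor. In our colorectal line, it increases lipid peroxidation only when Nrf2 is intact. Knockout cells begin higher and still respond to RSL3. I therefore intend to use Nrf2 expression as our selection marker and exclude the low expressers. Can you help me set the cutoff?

Hold off on a cutoff. Your knockout might lack the reducing capacity to activate the agent, even with that baseline and RSL3 response, so you could select on the wrong property.

First test free cisplatin in both lines to bypass activation. At several times, measure total cellular platinum and the fraction bound to DNA. If both match after prodrug treatment, pursue Nrf2 as a marker. Similar totals with a smaller bound fraction implicate activation.

Glutathione cannot stand in, since protein cysteines may drive reduction. Results differ across laboratories, so confirm release in your organoids too.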